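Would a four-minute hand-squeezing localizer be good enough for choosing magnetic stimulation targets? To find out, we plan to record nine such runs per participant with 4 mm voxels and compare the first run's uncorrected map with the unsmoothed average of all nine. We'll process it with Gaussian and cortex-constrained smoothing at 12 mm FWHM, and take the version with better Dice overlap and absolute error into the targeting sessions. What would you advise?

Score the localizer unsmoothed as well, and at 3, 6 and 9 mm. As planned, the constrained version will beat the Gaussian, yet both will fall below no smoothing on overlap and error. Use only runs two through nine as the reference, because including the first may bias the result toward less smoothing.

Also smooth white noise with each method on the participant's grid. If the constrained method leaves more gray-matter variance, tighten the Gaussian until it leaves as much, then rescore against those eight runs.

Why would the better smoother still lose, and why is it better? Smoothing shifts z-values, which can damage overlap and error even while correlation improves. The constrained method also averages fewer voxels, since it cuts links across the cortical surfaces. That gentler averaging may be part of its success, but nobody has pinned down its share relative to reduced leakage.

Take constrained smoothing into targeting only if it outperforms both the tightened Gaussian and the unsmoothed localizer. Failing that, use whichever of those two scores better.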